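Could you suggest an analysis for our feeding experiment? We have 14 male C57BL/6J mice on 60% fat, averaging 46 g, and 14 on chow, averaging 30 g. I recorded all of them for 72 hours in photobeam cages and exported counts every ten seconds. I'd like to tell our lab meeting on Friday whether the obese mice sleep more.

On Friday, present locomotor activity: counts per mouse, by light phase and in two-hour bins. Say that these cannot settle whether sleep differs.

The customary conversion, in which 40 seconds without a break means sleep, can make your groups look alike even though obese mice typically sleep one to two hours more daily. Trying 20, 30 or 50 seconds won't rescue it, so agreement among cutoffs offers no reassurance. Diet can also shift sleep without shifting movement to match. To answer your question, schedule EEG/EMG recordings in both groups.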